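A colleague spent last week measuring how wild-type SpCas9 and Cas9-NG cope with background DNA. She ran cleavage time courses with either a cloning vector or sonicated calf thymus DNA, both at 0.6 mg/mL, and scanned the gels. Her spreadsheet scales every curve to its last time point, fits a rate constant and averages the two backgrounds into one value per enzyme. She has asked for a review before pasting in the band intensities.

The two backgrounds should not be averaged, and the scaling should go. Equal masses of plasmid and sheared genomic DNA can have very different effects. In the genomic material, wild-type may keep a similar fast-phase rate while producing only a small share of the product. Scaling to the last point makes those curves look alike. A relaxed variant may produce nothing detectable, in which case the spreadsheet would fit noise.

She should divide product by total target in each lane and fit Y = A(1 − exp(−kt)) with A free, adding a second phase only if the data define it. Each enzyme and competitor pair needs its own amplitude and rate, with flat traces entered as detection limits.

She should then titrate the two DNAs independently, using 0, 0.01, 0.05, 0.2 and 0.6 mg/mL and sampling from seconds to two hours. Rates should be compared where both enzymes cut measurably. Evidence for the disparity comes from salmon sperm DNA, so this titration will establish its size for calf thymus. A second guide and a gel shift with inactive Cas9 would check the interpretation, with reduced target occupancy supporting sequestration.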